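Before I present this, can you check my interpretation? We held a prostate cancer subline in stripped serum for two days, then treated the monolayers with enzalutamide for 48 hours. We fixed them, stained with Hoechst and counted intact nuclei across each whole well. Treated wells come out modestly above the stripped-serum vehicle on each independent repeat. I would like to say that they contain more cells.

You can say that. An above-vehicle result with enzalutamide is suspect when it comes from alamarBlue, because androgen-deprived cells can reduce more dye without becoming more numerous. You counted nuclei, so dye reduction plays no part in your measurement.

Proceed with the ordinary analysis. Within each experiment, divide the mean treated count by the mean stripped-serum vehicle count. Summarise those ratios with a confidence interval, using independent experiments as the replicates. Present the result as increased cell number in this subline under these conditions.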